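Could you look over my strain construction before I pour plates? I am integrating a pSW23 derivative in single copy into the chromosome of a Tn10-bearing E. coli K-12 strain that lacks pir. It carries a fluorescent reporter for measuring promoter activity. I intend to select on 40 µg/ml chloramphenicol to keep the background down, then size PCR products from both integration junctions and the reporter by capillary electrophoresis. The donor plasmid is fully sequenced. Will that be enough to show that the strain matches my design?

Select at about 10 µg/ml from the first plate onwards, broth included, raising it only if your parent strain grows. With just one cat copy, strong selection can favour cells in which IS10, supplied by your Tn10, has jumped in front of that gene and probably increased its expression. Your three PCRs could all look normal.

Add a fourth spanning the cat promoter and start codon, with saved donor DNA as the reference. An affected product will be the designed length plus 1.3 kb, so allow enough extension time and a suitable capillary sizing range. Two peaks suggest a mixture. Sequence enlarged products to confirm IS10 and its 9 bp target duplication.

Pick plenty of colonies, because even at the low dose half or more may be affected. Discard those, freeze a clean integrant promptly and keep passages few. A verified IS10-free recipient is also worth considering.

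Dose evidence is sparse. To check yours, passage a clean integrant at 10 and 40 µg/ml, diluting 1:1000 daily for six days, and repeat the PCR each day.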